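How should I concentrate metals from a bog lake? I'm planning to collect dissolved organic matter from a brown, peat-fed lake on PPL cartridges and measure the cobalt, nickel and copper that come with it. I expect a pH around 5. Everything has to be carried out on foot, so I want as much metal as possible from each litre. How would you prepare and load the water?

Best answer: Settle the loading pH with a small pilot. It is tempting to load the water untouched to protect the complexes, but in filtered temperate river water, pH 2 gives about twice the copper and nickel and four times the cobalt obtained at pH 8. Your lake is already acidic and humic, so that gain may not carry over, and acid can also lower the recovery of copper complexes.

Filter one representative sample at 0.7 µm and divide it. Take half to pH 2 with trace-metal-grade HCl and leave the rest alone. Run replicate 500 mL portions of each through 200 mg of PPL, eluting with about 1 mL of methanol. Subtract blanks prepared at the matching pH, then compare the treatments one metal at a time.

Call whatever the acid treatment yields "PPL-extractable at pH 2", since a larger signal doesn't show that the lake's own complexes survived. If you need acid-labile complexes, stay at lake pH. Otherwise, acidify for the metals that gain in your pilot and load untreated water for the rest.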